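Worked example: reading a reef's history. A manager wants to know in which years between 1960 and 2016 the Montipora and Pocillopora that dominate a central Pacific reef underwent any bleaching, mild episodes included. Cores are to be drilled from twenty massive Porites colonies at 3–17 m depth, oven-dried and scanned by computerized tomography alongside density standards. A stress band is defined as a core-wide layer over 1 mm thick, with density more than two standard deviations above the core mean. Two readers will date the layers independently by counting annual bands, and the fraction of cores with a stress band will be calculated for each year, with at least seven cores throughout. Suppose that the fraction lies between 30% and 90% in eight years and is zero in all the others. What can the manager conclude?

The manager can conclude that Montipora and Pocillopora very probably bleached in those eight years, but cannot conclude that they escaped bleaching in the others.

A stress band forms when a Porites colony is stressed enough to disrupt its skeletal growth. For the bands to list every episode, Porites would have to respond whenever the dominant corals did. However, massive Porites is generally much more heat tolerant than either genus. Heat that marks 30–90% of the cores would very likely bleach the sensitive corals too, whereas a milder event could bleach them and leave Porites growing normally. Requiring a thick, core-wide layer two standard deviations above the mean further excludes brief or weak episodes. Independent readers improve the dating, and more cores would catch rarer bands, but neither can recover an event that left no mark.

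The eight years should therefore be reported as a minimum record of substantial bleaching. Temperature records can flag candidate mild years, but confirming them requires surveys or dated photographs of Montipora and Pocillopora themselves.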